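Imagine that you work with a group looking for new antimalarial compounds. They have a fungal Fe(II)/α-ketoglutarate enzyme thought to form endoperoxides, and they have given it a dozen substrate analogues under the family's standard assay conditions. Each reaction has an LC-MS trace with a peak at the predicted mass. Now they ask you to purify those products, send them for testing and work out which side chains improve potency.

Your ranking will mean little unless you know what is in the vials. Look at that standard recipe. It contains 50 to 100 micromolar ferrous iron, much more than the enzyme can hold. And what can ferrous iron do to a peroxide? It can break the oxygen–oxygen bond, after which the molecule rearranges without gaining or losing an atom. You might blame a side chain for poor potency when your buffer had destroyed the peroxide.

So go back and make the compounds with no iron added. Purify the enzyme without chelators, and use the metal it carries. If it comes out empty, load it and desalt it. For each analogue, run a companion tube with 100 micromolar ferrous sulfate, stop both without acid, and compare retention times. Where iron substitutes a new peak at the same mass, purify the original and verify its structure before testing.

The chemistry is established, but direct evidence in these assays is scarce. You can check by giving a little product iron and ascorbate, with no enzyme, and watching for the isomer.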